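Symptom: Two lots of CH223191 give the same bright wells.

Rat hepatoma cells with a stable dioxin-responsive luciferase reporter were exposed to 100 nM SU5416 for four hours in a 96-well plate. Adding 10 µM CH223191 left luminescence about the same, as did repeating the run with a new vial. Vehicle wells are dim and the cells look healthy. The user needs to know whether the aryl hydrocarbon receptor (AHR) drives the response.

**Likely cause:** Both vials may be fine. CH223191 is a poor blocker of SU5416 in short hepatoma assays, so expect nearly full signal even with a hundred times more antagonist than agonist. SU5416 nevertheless works through AHR, and buying a third vial is unlikely to help.

**What to do:**

1. Titrate the antagonist against 100 nM SU5416 and, in parallel, 1 nM TCDD. Suspect the reagent or assay if TCDD is not inhibited either.
2. Dilute SU5416 to below its EC50, with and without 10 µM antagonist. Blockade that appears only at low doses suggests competition, while little blockade throughout suggests ligand selectivity.
3. Compute (combination − antagonist alone) / (agonist alone − vehicle). Give a confidence interval, since a few replicates can miss modest inhibition.
4. Answer the receptor question with AHR-deficient and receptor-restored cells. Confirm by competitive binding or in ARNT-deficient cells.

**Limits:** The evidence is thin and other laboratories have had mixed outcomes. Use steps 1 and 2 to check your line, and repeat them if you change cell type or pretreatment time.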